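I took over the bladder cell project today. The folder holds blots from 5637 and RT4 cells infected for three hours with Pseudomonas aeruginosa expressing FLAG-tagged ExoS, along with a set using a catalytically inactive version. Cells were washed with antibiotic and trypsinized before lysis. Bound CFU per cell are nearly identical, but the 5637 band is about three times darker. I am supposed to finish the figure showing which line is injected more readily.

What does surviving trypsin actually prove? It shows only that the protein was sheltered. ExoS inside an engulfed bacterium qualifies, as does ExoS secreted after entry. I think of Pseudomonas as extracellular, but one line could still take up several times more than another. Our CFU lump inside and outside together, so neither matching them nor normalizing to them helps. Above all, I need two separate counts.

I'll infect chamber slides using the same medium, dose and three hours, and add an earlier time while the cells are still flat. Antibody against the bacterial surface goes on first, in red, with membranes intact. Then I'll fix, permeabilize and stain all bacteria green, adding FLAG and actin stains in other channels. Green-only bacteria are inside.

I'll tally both classes in roughly 150 cells per condition, spread over independent infections. FLAG concentrated around internal bacteria would hint at secretion from within.

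Next come three 5637/RT4 ratios, for the band, internal bacteria per cell and external bacteria per cell. If the internal ratio is near three, uptake might explain everything. Dividing by external bacteria would leave the internal contribution in the numerator.

The inactive version needs its own slides and blots, since ExoS activity itself changes uptake. So does any treatment I add. I'll plot band against uptake for all conditions and see whether the bands converge wherever uptake does.

I should also probe for the RalA mobility shift in the active ExoS samples. If RT4 shifts more RalA despite its fainter band, intensity may not reflect effector reaching targets.

If signal tracks entry, my legend will describe more cell-associated ExoS alongside more internalization. If entry is scarce or similar, an injection difference is defensible. Correlation won't give me a correction factor, reveal how much ExoS remains within bacteria, or exclude some additional surface injection.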